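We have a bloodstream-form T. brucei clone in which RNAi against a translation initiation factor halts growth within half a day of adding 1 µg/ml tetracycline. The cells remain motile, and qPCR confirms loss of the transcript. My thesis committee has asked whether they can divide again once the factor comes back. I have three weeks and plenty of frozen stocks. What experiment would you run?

Spend the first week finding the smallest amount of doxycycline that gives the whole arrest. Your present dose is probably hundreds of times more than you need, and whatever survives the wash could make a temporary block look permanent.

Using tetracycline-free serum, bracket 300 pg/ml with cultures at 0, 30, 100, 300, 1,000 and 3,000 pg/ml. Take the lowest whose growth curve always overlays your usual induction. Although doxycycline binds the repressor tightly, so little can be removed well enough to permit recovery. Tetracycline takes roughly 2 ng/ml and is reportedly more variable. That difference is unquantified, and these doses rest on one VSG line, so trust your own repeats.

Next, induce at 3×10^5 cells/ml for 12 hours, pellet, wash in 20 ml of medium, and resuspend with selection drugs but no inducer. Track counts and mRNA for at least three days, allowing for a lag of a day or so. Plate tenfold dilutions at washout beside washed, uninduced cells to learn what fraction recovers. Finally, check that 1 µg/ml tetracycline arrests the regrown culture, since continued growth suggests escape from RNAi.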